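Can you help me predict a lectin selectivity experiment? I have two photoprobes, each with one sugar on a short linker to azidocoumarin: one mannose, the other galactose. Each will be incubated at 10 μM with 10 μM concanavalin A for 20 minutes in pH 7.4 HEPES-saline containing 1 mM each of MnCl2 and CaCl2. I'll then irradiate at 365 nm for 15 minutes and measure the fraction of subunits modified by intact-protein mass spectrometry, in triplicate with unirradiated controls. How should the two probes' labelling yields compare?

The comparison depends on how much probe sits in the binding site when it is activated. Concanavalin A binds α-mannosides and has essentially no affinity for galactose, and your buffer supplies the manganese and calcium it needs. Assuming the usual α-linkage with free ring hydroxyls, a rough dissociation constant is 30–150 μM. With 10 μM probe and 10 μM subunits, about 5–20% of sites will hold the mannose probe at any moment. Twenty minutes is ample for equilibration.

The main concern is that activated probe could label the protein through collisions or coumarin stickiness. To erase the difference, that route would have to rival the specific one. A bound probe holds its azide beside the protein at an effective concentration probably in the millimolar range or higher, whereas free probe meets only 10 μM protein and is mostly lost to water, buffer or reduction to the amine. Longer-lived intermediates may produce some background, but the coumarin would need an affinity approaching that of mannose to compete, which is unlikely for a small dye carrying a hydrophilic sugar. Your galactose probe has the same dye and linker, so it measures this background directly.

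The other concern is sensitivity, since only some bound probes will crosslink. That limits the absolute yield without changing the ranking. An adduct of several hundred daltons is readily resolved on a 25.6 kDa subunit, though signals around one percent will be hard to quantify.

I expect the mannose probe to label clearly more, probably severalfold or better. As a rough estimate, it should modify a few percent to perhaps 10–20% of subunits, mostly with a single adduct at the probe mass minus N2. Galactose labelling should be low or undetectable, and unirradiated samples should show essentially none. You can reasonably read that difference as sugar recognition.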